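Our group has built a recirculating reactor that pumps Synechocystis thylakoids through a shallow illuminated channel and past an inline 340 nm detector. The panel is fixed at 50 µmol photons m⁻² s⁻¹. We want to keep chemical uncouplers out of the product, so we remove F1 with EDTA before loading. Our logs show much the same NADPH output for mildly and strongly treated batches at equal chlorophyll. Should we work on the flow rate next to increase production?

Restore the membranes' light harvesting before adjusting the pump. EDTA extracts phycobilisomes alongside F1, so your strongly treated batches probably lose in absorbed light what they gain in uncoupling. Expect about a third more output from stripping alone, and roughly double with antennae reattached.

1. Isolate phycobilisomes from lysate in 0.8 M potassium phosphate (pH 7.0, 20 °C). Solubilize with 2% Triton X-100 for 30 minutes, clear the debris, and load a 0.25–2 M sucrose step gradient. After 16 hours at 150,000 × g, recover the blue layer between 0.75 and 1.0 M.
2. Quantify phycocyanin as (A615 − 0.474 × A652)/5.34 and allophycocyanin as (A652 − 0.208 × A615)/5.09, both in mg/mL.
3. Hold thylakoids (20 µg chlorophyll/mL) at 4 °C for one hour in 10 mM EDTA, 10 mM sodium phosphate (pH 7.5), 5% sucrose, 5% betaine and 5 mM ascorbate. Follow with six 30-second sonications on ice at 50% duty.
4. Exchange EDTA for 10 mM MgCl₂ through two washes (150,000 × g, one hour each), and retain magnesium thereafter.
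5. Rebind the antennae, which is what recovers the missing output. Allow about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll per milliliter. Incubate unlit for 20 minutes at room temperature and collect the pellet. Do this for an unstripped batch too.
6. Circulate 5 µg chlorophyll/mL at 30 °C with 2 mM NADP⁺, 1 µM ferredoxin-NADP⁺ reductase and 10 µM ferredoxin, subtracting a dark run. Ferredoxin becomes inhibitory at 20 µM.
7. Raise the antenna loading until output stops improving, and confirm F1 removal and phycobiliprotein binding by immunoblot.

These conditions may need adjusting for your reactor. In separate cuvettes under matching light, test the reconstituted, unstripped batch with 2 mM ADP, both with and without 5 µM FCCP. Accept a production batch when it nears the FCCP rate. A persistent gap points to incomplete stripping or damage.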